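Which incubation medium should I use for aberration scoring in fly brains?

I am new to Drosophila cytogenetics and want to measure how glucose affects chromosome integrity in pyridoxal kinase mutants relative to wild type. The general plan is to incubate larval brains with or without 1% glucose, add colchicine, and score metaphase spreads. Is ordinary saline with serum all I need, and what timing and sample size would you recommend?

Add tyrosine to it for every group. Glucose makes these mutants partly resistant to colchicine, so roughly two fifths of their mitotic cells retain spindles while your controls arrest normally. That can cost you scorable metaphases however consistently you work. Tyrosine cuts the resistant share approximately in half. Pyridoxal phosphate does likewise, but it lowers breakage and would distort your answer.

Use 0.7% NaCl, 10% fetal bovine serum and 1.7 mM tyrosine (0.31 mg/mL). Warm the saline to dissolve the tyrosine, and add serum once it is cool. Keep brains in 2 mL of this for four hours at 25°C, with 10 µM colchicine for the closing 90 minutes, then apply hypotonic solution and fix. Try for 800 metaphases across at least eight brains per group, expressing each brain as aberrations per 100 metaphases.

The benefit is partial and known for just one allele, so watch for anaphases and check parallel brains with a tubulin antibody. Tyrosine does not seem to shift breakage, but data are sparse. Confirm that by omitting it from an additional mutant dish with glucose.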